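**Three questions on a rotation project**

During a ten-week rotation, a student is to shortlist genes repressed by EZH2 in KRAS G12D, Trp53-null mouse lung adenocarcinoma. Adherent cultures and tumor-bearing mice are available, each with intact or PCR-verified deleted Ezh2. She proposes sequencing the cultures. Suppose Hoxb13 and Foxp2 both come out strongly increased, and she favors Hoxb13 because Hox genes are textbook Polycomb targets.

**1. Which increase should she expect to find in the mice?**

She should expect Foxp2, which rises after Ezh2 deletion in monolayers, tumoroids and tumors. Hox genes rise in monolayers and stay silent in the other two. Her cultures alone cannot tell her which responses carry over.

**2. How could Hox genes stay off without EZH2?**

Null tumoroids lose most H3K27me3 peaks but retain some, including those at Hox promoters. That remnant may maintain silence, or monolayers may favor a cell state with Hox activators that tumoroids lack. Selecting genes by measured expression works in either case.

**3. How should she make her shortlist?**

She should sequence tumoroids and freshly sorted tumor cells, comparing genotypes within each and taking Foxp2 as her positive control. Only a handful of genes are likely to show a log fold change above 0.5 at an FDR below 0.05 in both. She should set Hoxb13 aside and shortlist the shared genes that lose at least half their H3K27me3 by spike-in-normalized ChIP.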